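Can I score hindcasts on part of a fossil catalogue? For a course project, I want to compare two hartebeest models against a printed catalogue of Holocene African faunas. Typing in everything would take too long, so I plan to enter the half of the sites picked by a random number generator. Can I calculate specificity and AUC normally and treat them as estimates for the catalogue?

The usual approach is to score the subset and take it as representative, which goes wrong when sites are kept for having many species. For Holocene hartebeest, that selection lowers specificity and AUC.

Your generator takes no account of richness, predicted suitability, or how much time and habitat a deposit spans. Poor and rich sites have equal chances of inclusion, so you have ordinary sampling error without that systematic shift. Enter your half, score both models on it, and report the results as estimates for the catalogue.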